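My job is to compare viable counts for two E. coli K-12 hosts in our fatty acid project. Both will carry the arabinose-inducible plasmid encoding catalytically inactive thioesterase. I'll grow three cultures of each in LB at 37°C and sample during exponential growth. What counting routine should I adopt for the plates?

Two strains, and a readout that needs time to develop: could I confuse being late with being unable? That happens with weakened bacteria-bursting enzymes, which look inert if recording ends during their long lag. Fatty acid producers invite the mistake as well, since their colonies can trickle in for about five days, probably after product injury, leaving slower strains undercounted overnight.

But something has to hold the cells back. An inactive thioesterase causes no fatty acid overproduction, so that stress is missing. These are actively dividing cells moving onto the same rich medium. I'll plate serial dilutions, incubate overnight at 37°C, and take a single count from plates with 30–300 colonies.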